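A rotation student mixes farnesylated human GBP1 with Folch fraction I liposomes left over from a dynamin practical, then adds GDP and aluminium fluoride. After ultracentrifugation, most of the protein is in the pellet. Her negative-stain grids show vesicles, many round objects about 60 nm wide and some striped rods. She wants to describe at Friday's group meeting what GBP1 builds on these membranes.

**1. What has she probably made?**

She has mostly free polymers beside bare vesicles. The round objects are face-on discs, and the rods are stacks seen sideways. GBP1 buries its farnesyl groups inside these polymers, which pellet even without lipid. A coat would be a fringe about 28 nm thick following a vesicle's edge.

**2. Would more negative charge help?**

No, adding 10% phosphatidylserine or PI(4,5)P2 does not rescue Folch. She should switch to brain polar lipid extract, or add 25% cholesterol to Folch and keep polar extract as a positive control. The evidence is limited and laboratories' results are mixed, so she must test her own lipids.

**3. How can she establish binding?**

She should combine 10 µM GBP1, labelled near its C-terminus with Alexa Fluor 488, with 0.5 mg/ml liposomes containing 0.5% rhodamine-PE. Exciting at 495 nm, she subtracts directly excited rhodamine emission and calculates I590/(I590 + I520) before and after activation. She can report a coat if this FRET ratio clearly rises and the vesicles carry fringes.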